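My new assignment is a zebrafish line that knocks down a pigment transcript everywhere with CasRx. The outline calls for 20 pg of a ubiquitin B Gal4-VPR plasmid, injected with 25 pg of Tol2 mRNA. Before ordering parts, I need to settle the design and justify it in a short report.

This would cost me essentially every embryo by day five, as even 15 pg does, so injecting more is pointless. QF-VPR activates similarly early on, and most embryos tolerate it unless the dose is very high.

My report can safely say that expressed Gal4-VPR is lethal in this setup and that the survival gap depends on the DNA-binding domain. Naming a mechanism would go too far, as would promising that a ubiquitous QF-VPR line will be strong enough.

I will build QF-VPR with QUAS:CasRx and measure knockdown in each line.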